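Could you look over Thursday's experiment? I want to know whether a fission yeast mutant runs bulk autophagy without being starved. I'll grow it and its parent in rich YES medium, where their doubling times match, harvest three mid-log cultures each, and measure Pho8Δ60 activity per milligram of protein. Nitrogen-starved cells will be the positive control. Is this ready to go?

You're judging how fast something is made from how much is present, in cells that keep multiplying. Whenever a product is also being lost, vigorous production can leave little to see. The autophagy marker LC3 is a familiar example: in some cultured cells, a drug that stimulates the pathway lowers the marker by hastening its destruction.

Your loss would come from growth, since new protein continually dilutes activated reporter. That could sink a real difference into the background even with matched doubling times, and you would call the mutant inactive. Starved cells hardly divide, so your control wouldn't warn you.

In budding yeast, a constitutively active mutant can look normal in rich medium, probably for this reason. Arrest with 200 mM hydroxyurea reveals it without inhibiting the nutrient-sensing kinase TORC1. I can only suspect the same in your species, so add an arrested portion of each culture, titrating the dose afresh. Sample at four and eight hours, and confirm that growth slows, TORC1 remains active and the parent's signal stays flat. Hidden autophagy should then appear as a climb in the mutant.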